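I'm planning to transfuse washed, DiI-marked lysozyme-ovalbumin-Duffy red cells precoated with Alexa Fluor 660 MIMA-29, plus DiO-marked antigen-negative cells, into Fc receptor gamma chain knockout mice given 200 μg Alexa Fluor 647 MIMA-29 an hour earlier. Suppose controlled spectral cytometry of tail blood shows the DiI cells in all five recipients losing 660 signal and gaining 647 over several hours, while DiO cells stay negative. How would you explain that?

Following the 660 antibody, it can stay on its cell, leave the circulation with that cell, or come off into plasma. Selective removal of heavily coated cells could lower the average 660 signal without any antibody moving. However, these recipients lack the activating Fc receptors that would chiefly drive such clearance, and removal alone cannot put 647 on the survivors. To mimic your result, it would have to remove much of the population and enrich a subset with many free sites. That is unlikely, and a steady DiI to DiO ratio with a shift of the whole population would exclude it.

The antibody could also leave together with its antigen, while 647 fills sites that were never occupied. But 200 µg gives roughly micromolar antibody in plasma, so vacant sites should fill within minutes. Antigen loss would then reduce both signals, whereas you see 647 rising over hours. The negative DiO cells also argue against nonspecific coating or plasma carryover.

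The best explanation is that bound MIMA-29 is being exchanged for circulating MIMA-29 on the same cells. Binding is reversible, and any released 660 antibody is diluted into a large excess of 647 antibody, which takes its place. A cell can thus remain continuously coated while the individual molecules turn over. Free antibody may speed this up by occupying a site vacated by one arm of a bound IgG, although you would need to vary the dose to distinguish that from ordinary dissociation and refilling.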